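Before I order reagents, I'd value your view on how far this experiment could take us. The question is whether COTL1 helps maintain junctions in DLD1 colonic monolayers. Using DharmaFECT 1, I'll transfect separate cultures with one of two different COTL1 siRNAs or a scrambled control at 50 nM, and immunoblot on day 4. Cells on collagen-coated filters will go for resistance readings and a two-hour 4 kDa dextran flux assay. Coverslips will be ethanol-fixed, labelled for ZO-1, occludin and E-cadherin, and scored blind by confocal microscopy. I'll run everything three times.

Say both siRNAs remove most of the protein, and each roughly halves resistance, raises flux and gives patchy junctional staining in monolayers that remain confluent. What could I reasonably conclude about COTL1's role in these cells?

Resistance and dextran assays were developed for epithelia that form continuous sheets sealed by tight junctions. DLD1 cells form such sheets on filters, so the methods suit them. Holes from cell loss could mimic junctional leakage, but retained confluence and altered junctional staining argue against that as the main cause.

Unintended silencing is possible at 50 nM, and a scrambled control cannot exclude it. However, it depends largely on each siRNA's sequence. Provided their seed regions differ, both would have to hit unintended targets that independently produce the same defects at similar strength. That is much less likely than an effect of their shared, demonstrably depleted target. Rescue with siRNA-resistant COTL1 would strengthen the case, but is not needed to justify starting.

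The reasonable conclusion would be that COTL1 is needed for normal tight and adherens junction organisation and full barrier function, against both ions and 4 kDa solutes, in DLD1 monolayers. The experiment would not show that COTL1 acts directly at junctions, or separate their assembly from their upkeep, since depletion develops while the monolayer matures. Localisation, actin imaging and inducible depletion in mature monolayers would address those next questions. The plan is sound as it stands.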